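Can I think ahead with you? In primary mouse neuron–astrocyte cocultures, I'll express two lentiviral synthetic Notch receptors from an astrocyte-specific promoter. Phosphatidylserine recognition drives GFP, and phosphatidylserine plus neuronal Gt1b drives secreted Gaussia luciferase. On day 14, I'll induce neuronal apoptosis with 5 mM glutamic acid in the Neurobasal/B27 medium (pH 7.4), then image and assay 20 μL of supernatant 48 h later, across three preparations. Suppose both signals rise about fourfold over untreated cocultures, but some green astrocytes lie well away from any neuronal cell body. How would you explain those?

My first thought is that they touched dying neurites. By day 14, axons extend hundreds of micrometres or more from their cell bodies, and they expose phosphatidylserine as they fragment. GFP also lasts a day or more, so an astrocyte can stay green after the debris, or a whole dead neuron, has been cleared.

Could glutamate instead be killing astrocytes, whose phosphatidylserine then activates their neighbours? That would need appreciable astrocyte death. But astrocytes are far less vulnerable to excitotoxicity than neurons, and they take up and metabolise glutamate. Millimolar glutamate can cause oxidative stress by blocking cystine uptake, but standard B27 supplies antioxidants, and at pH 7.4 there's no acid injury. The matching rise in luciferase, which also needs neuronal Gt1b, fits a neuronal source too. A large astrocyte contribution should push GFP up disproportionately.

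So the first reading holds. Apart from the background you also see in untreated wells, those distant green astrocytes are most likely reporting degenerating neuronal processes or debris that they contacted earlier.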